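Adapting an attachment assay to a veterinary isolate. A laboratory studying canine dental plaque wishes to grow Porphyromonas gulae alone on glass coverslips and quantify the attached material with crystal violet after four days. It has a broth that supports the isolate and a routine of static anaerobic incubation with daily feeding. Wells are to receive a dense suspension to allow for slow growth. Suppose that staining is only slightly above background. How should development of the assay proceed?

Before making the suspension denser, test a lighter one. In the related organism Porphyromonas gingivalis, strain ATCC 33277 grown alone on Thermanox plastic can form less biofilm, or fail to form any, when given a heavier inoculum. From a final A600 of 0.01, it produces a distinctly stainable layer in three days despite daily partial medium changes. A faint coverslip is therefore not proof of a shortage of cells. It is not established that this carries over to another species, to glass or to four days of growth, so the veterinary laboratory should check in its own system.

1. Take one culture and wash it once in phosphate-buffered saline. The P. gingivalis procedure uses a 48-hour culture.

2. Prepare two suspensions in the usual pre-reduced broth, one at the customary density and the other at a final A600 of 0.01. For each, the volume of washed cells equals the target A600 multiplied by the final volume and divided by the A600 of the washed cells.

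3. Seed replicate coverslips from each suspension, and set up another coverslip in broth alone.

4. Incubate them together anaerobically, exchanging the same fraction of medium in every well each day.

5. On day four, give all the coverslips the same gentle rinse and stain with crystal violet.

6. Subtract the broth-only value and compare the two densities. Clearly less stain from the customary density means that the effect applies to this assay.

Why should more cells ever leave less biofilm? The reason is unknown, and the decision does not depend on it. The laboratory needs material that is still attached on day four, and the comparison measures exactly that, whatever the mechanism. Where the dense suspension comes out clearly worse, development should continue by trying 0.01 ahead of any other change.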